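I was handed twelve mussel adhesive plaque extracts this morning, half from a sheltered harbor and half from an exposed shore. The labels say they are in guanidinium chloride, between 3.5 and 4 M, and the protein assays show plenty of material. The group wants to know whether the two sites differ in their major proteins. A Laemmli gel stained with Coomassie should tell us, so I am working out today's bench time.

Guanidinium precipitates SDS, so an uninterrupted run could look awful. Still, I can probably skip cleanup, since enough protein seems to enter the gel early. I'll dilute everything to 3 M so neighboring lanes behave alike, add a quarter volume of 5× Laemmli buffer, boil, and load promptly. I'll hold 80 V until I see both precipitate in the wells and dye inside the stacking gel. Flushing sooner could cost me sample. Then I'll cut the power, flush the wells, replace the running buffer, and finish normally. Recovery is unmeasured, so I'll check known proteins with and without guanidinium.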